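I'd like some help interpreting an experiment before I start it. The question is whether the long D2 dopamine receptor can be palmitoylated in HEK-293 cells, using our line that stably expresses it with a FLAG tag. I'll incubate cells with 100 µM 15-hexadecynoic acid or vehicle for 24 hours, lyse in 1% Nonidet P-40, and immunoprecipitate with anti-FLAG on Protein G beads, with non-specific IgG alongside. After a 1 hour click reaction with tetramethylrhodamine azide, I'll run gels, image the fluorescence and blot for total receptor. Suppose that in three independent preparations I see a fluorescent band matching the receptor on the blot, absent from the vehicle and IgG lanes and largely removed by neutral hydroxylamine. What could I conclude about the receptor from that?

Let's follow a receptor through the day. It is made, trafficked and recycled while the cell converts the probe to its CoA ester and transfers it onto cysteines. Could 24 hours of extra fatty acid change receptor abundance or surface delivery? It could, modestly, but we are asking whether the receptor can be acylated at all. The lysate includes internal and surface receptor, and the blot reports recovery. To mislead us, feeding would have to create a modification that otherwise never occurs, which is unlikely with a routine dose of a close palmitate mimic.

After lysis, our receptor may still hold on to acylated partners. One would have to survive washing and match the receptor's band on the blot, which is possible but much less likely than labelling of the enriched receptor itself. Meanwhile, the vehicle lane excludes probe-independent dye attachment, and hydroxylamine sensitivity points to a thioester.

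We could reasonably conclude that the long D2 receptor can be palmitoylated in these HEK-293 cells, in the sense that it incorporates a palmitate analogue through a cysteine thioester. We would not yet know the site, the fraction modified or the effect on trafficking.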